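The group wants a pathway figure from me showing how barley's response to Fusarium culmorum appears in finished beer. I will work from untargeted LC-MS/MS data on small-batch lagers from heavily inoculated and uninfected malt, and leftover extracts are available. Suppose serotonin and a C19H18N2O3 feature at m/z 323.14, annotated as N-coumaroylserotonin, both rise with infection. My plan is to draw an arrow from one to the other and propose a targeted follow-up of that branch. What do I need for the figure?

That arrow depends on the product's name, and in this type of beer the name is wrong. The elevated feature has N-coumaroylserotonin's formula and a similar spectrum, but a different retention time and acyl ion. Rising alongside serotonin makes the story persuasive without identifying anything.

Before drawing, I'll rerun a leftover extract with and without authentic N-coumaroylserotonin added, fragmenting 323.14. I'm looking for whether the native peak sits apart from the added one and yields 131.05 instead of the standard's 147.04. If so, the coumaroylserotonin box comes out, since this feature gives no evidence for that step. The peak gets its own box as a putative oxygenated cinnamoyl-serotonin derivative. Its amine could also be another oxidized tryptamine, so it gets no solid arrow from serotonin.

The follow-up changes too, because 323.1 → 147.04 could miss the very peak that prompted it. I'll propose trying 323.1 → 131.05, with a preliminary run on both kinds of beer to find out whether it is sensitive and selective enough. The extract goes on the instrument first, and I'll draw from what it shows.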